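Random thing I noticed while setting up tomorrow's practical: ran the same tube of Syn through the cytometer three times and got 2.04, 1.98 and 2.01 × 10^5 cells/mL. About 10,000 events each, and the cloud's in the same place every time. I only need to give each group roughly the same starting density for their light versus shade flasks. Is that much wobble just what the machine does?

Yes, that's normal. Counting 10,000 events gives about 1% random variation on its own, and your readings vary by about 1.5%, which is nearly as good as it gets.

Call it 2.0 × 10^5 cells/mL and work out your volumes from that. Swirl the stock before each aliquot tomorrow, or dilute one big batch and split it among all the light and shade flasks, so everyone starts the same even if it grows a little overnight.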